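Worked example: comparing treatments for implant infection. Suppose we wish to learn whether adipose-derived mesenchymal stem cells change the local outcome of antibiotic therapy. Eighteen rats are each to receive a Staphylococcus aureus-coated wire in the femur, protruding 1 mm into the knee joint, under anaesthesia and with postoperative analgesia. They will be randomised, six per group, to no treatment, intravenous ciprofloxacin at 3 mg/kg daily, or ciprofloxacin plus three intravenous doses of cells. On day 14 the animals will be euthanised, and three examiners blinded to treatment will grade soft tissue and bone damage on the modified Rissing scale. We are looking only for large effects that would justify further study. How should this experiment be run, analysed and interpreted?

The rat is the experimental unit, so each group provides six observations, however many people score it. Grading by eye will vary somewhat, but could that distort the comparison? Blinding prevents examiners' errors from following treatment, and combining three scores dampens individual slips. A large effect, such as the difference between extensive abscesses and mild inflammation, should comfortably exceed the remaining disagreement. The scoring is adequate for this purpose.

Run the study as planned, with a consistent inoculum and coded specimens graded independently in random order. Take the median of the three scores for each rat and plot every animal. Because the scale is ordinal, compare groups with a Kruskal–Wallis test and adjusted pairwise rank tests. Ciprofloxacin plus cells versus ciprofloxacin alone is the main comparison, while the untreated group shows what the antibiotic achieves.

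Clearly lower scores with cells would indicate less local damage and justify further study, and clearly higher scores would indicate harm. Similar scores would mean that no large effect was detected, although a modest one remains possible.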